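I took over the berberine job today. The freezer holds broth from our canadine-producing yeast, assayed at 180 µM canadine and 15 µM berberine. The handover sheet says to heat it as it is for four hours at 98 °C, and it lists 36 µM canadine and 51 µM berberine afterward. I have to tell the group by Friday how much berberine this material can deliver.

I can't treat 51 µM as final. Of the 144 µM canadine consumed, only 36 became berberine. Much of the remainder is probably partway through oxidation, so heating for 36 hours might quadruple that gain.

I'll start matched, capped replicates at 98 °C today and pull some every twelve hours for two days, continuing if berberine is still climbing beyond replicate error. Once it flattens, I'll report that concentration and the net yield, (berberine − 15)/180. Anything from about a third to 80% is plausible, so I need this broth's own number.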